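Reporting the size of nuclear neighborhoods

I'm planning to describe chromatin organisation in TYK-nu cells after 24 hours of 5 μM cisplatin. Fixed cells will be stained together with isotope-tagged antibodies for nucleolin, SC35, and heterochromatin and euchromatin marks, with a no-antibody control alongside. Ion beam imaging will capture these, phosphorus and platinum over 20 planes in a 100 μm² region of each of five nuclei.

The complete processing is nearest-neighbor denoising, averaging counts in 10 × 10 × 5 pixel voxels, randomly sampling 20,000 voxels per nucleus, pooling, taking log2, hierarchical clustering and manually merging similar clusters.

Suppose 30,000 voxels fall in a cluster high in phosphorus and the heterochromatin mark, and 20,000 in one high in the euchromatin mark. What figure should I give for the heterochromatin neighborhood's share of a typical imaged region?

Your denominator is all the sampled voxels, which is five nuclei at 20,000 each, or 100,000. The heterochromatin cluster holds 30% of those, the euchromatin cluster 20%, and the other clusters the remaining half. Since the voxels are the same size, randomly sampled and drawn equally from each nucleus, the pooled fraction is also the mean of the five regions' volume fractions.

The main thing that could undermine this is pooling without normalising each cell, which might let clusters separate bright nuclei from dim ones. For that to dominate, differences between cells would have to rival those between compartments. Your cells are stained together, and as a rough illustration, a 30% brightness difference is only 0.4 log2 units, whereas a several-fold compartment contrast is around 1.5 to 2. An acquisition difference would also tend to move channels together, while your clusters are distinguished by different chromatin marks, with phosphorus accompanying heterochromatin as expected for dense DNA. Clustering by cell is therefore unlikely to explain them. Tabulating the clusters by nucleus will show any imbalance and give you the spread to report.

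The other limit is that voxel averaging and manual merging determine where boundary voxels end up. This can shift the percentage somewhat, but it is part of how you define a neighborhood, so stating the voxel size and merging criteria is sufficient.

I would report that the heterochromatin neighborhood occupies about 30% of the imaged volume on average across five regions, with the range of the five individual values alongside. Keep the wording tied to the imaged regions, since 20 planes over 100 μm² cover only part of a nucleus.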